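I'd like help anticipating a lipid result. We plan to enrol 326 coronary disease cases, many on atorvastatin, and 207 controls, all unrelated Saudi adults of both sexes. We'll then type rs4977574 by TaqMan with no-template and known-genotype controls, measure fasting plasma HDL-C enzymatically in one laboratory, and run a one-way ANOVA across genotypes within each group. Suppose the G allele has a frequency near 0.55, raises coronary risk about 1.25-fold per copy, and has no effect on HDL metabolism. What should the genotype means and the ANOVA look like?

The comparison is between genotypes within each group, so the question is what else could differ between them. Atorvastatin, sex, age and body mass all affect HDL-C, but genotype is fixed at conception and should be nearly independent of them. Atorvastatin raises HDL-C by roughly 0.05 mmol/L, so even a ten-point imbalance in use would shift a mean by only 0.005. Chance imbalances are already covered by the ANOVA's error rate, and a common assay bias cancels.

Selection on disease cancels less perfectly, because cases carrying G need slightly less risk from other sources, including low HDL-C. At 1.25-fold per copy, however, any resulting difference should be roughly 0.01 mmol/L or less. With a standard deviation near 0.3, genotype means have standard errors of 0.02 to 0.05, which would swamp it.

Expected AA, AG and GG counts are about 42, 102 and 63 in controls, and 51, 156 and 119 in cases. The means should be flat within each group, usually agreeing within about 0.1 mmol/L, although cases will probably run lower overall. F should average about 1, on 2 and 204 degrees of freedom for controls and 2 and 323 for cases, with each test reaching significance by chance about 5% of the time.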